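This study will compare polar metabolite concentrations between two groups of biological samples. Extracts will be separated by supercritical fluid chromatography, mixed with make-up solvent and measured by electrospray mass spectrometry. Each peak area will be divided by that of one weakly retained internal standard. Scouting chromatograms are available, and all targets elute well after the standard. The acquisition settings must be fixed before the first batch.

We will determine the earliest target's modifier requirement, corrected for gradient delay, and begin a few points lower, for example at 10% for a requirement of 14%. Starting low to retain the standard would place it in CO2-rich effluent, where spray pulsing can disturb its area, and hence every ratio, despite make-up solvent and reproducible retention.

As supporting evidence is limited, we will compare area and ratio precision using six spiked-matrix injections each at this start and at 2%. We will verify resolution and substitute a later-eluting standard if ours joins the solvent front.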